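What is in a control to which nothing was added?

In cultured cells, an inhibitor of sphingosine kinase 1 may work only at high, unselective doses, seeming to implicate a different enzyme. Possibly the serum provides the lipid that the kinase makes, so that blocking its production achieves little.

In bacterial iron-uptake assays, the protein digest used to enrich the medium can itself deliver iron, through an unidentified compound. Cultures given no iron carrier then grow well, hiding the benefit of the carrier under test.

Both accounts involve a routine ingredient doing the job being studied.

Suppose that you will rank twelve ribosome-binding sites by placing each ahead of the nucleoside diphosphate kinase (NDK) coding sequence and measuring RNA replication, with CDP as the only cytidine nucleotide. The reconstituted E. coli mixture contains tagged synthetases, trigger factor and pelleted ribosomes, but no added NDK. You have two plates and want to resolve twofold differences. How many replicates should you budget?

That depends on how much of the signal belongs to the construct, since a shared outside supply compresses differences. The purified components stand where the serum and digest stood, bringing host NDK that makes CTP in every well. Weak sites would look adequate and strong ones unremarkable, and replication would only measure that distortion more precisely. Choose the number after this preparation:

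1. Omit trigger factor. It is dispensable, and its NDK activity can survive stringent repurification.
2. Purify the other tagged proteins on two successive affinity columns, starting with high-salt, nonionic-detergent washes.
3. Wash ribosomes twice in buffer with 0.33 M KCl and 1% Triton X-100, pelleting at 150,000 g for two hours at 4°C. Exchange into low-salt buffer.
4. Pilot the cleaned mixture with and without NDK mRNA. Yield may fall, so set the replicate number from this pilot's response and scatter.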